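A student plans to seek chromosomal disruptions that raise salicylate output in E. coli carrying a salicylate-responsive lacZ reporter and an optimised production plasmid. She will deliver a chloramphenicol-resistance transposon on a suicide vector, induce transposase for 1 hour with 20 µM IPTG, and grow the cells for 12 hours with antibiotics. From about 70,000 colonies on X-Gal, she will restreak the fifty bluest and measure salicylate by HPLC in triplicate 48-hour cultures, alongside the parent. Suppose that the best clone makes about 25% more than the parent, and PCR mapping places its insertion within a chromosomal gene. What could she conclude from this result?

She could conclude that she has isolated a strain making roughly 25% more salicylate, and that disruption of the mapped gene is the likely cause.

The blue colour only nominated candidates. HPLC measures salicylate directly against the parent, so a clone that merely expressed lacZ more strongly would not pass.

Could the production plasmid have changed instead? A spontaneous mutation would have to be one of the rare changes that improve an already optimised construct, and then spread through the plasmid copies during a short outgrowth and restreaking. By contrast, essentially every colony carries an insertion, and 70,000 colonies sample most dispensable genes many times. The transposon could have landed in the plasmid, but hers maps to the chromosome, and a brief induction favours single insertions. A plasmid change is therefore much the less likely explanation.

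She can reasonably take this gene forward as a target for improving production. Rebuilding the disruption in the parent is the usual next step, which would confirm the assignment and refine the size of the gain.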